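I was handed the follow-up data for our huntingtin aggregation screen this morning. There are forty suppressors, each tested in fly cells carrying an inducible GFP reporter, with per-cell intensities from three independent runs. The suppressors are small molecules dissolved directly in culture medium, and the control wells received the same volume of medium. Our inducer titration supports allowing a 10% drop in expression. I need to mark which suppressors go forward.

My calls will depend on whether the control wells represent normal expression. That would need checking if the baseline were a supposedly non-targeting dsRNA. Such a reagent can silence a host gene through a short sequence match and dim the reporter, letting equally dim hits pass as harmless. I would then want untreated cells and an independent dsRNA beside it.

These control wells received only medium, however. They contain nothing that could silence a gene, and they already are the mock-treated reference. A compound that matches them has left reporter expression unchanged, within the precision of the assay, so I can use the ordinary comparison.

I will subtract background, divide each compound's per-cell GFP intensity by the control value on its plate, and calculate a mean ratio and confidence interval across the three runs. Compounds at 0.90 or above will go forward, ranked by how little they change expression. I will mark any whose interval spans the cutoff as borderline, and send the list on today.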